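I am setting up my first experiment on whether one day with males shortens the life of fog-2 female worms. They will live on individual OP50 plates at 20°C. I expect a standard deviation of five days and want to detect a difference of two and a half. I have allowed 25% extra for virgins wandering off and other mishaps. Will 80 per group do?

Start about 160 virgins and 160 successfully mated females. For 80% power at two-sided 5% significance, you need 16 × (5 / 2.5)² = 64 age-related deaths each, and only 40–45% may die that way. Wandering usually costs little, but vulval rupture can take over half the virgins. Even one day of mating largely replaces that loss with internal hatching, which takes about half. Log causes separately, and compare lifespans with these events censored and then counted as deaths. Labs report mixed results, so verify the rates with a full-lifespan pilot.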